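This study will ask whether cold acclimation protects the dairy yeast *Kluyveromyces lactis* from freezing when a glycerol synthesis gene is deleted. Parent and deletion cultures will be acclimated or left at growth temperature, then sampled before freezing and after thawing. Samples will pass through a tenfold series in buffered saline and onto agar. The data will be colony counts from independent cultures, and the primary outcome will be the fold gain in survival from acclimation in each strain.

**Source of the counts.** Each colony comes from a cell that survived both its treatment and the dilution series. The thawed-to-unfrozen count ratio therefore equals true survival multiplied by d(thawed)/d(unfrozen), where d is the fraction surviving dilution. Normalization removes handling losses only if these fractions match, and replication cannot repair a mismatch. Loss in PBS is known for lactate-grown *Candida albicans* tps1Δ, so we will determine whether anything similar affects our strains.

**Recovery check.** Before the main experiment, we will split samples of each strain, acclimated or not and frozen or not, between buffered saline and fresh medium. After 20 minutes we will plate both and calculate the saline-to-medium count ratio. The wild-type parent will be the benchmark, because division in medium can lower this ratio without any death in saline.

**Decision rule.** Saline will be retained if counts remain close to those in medium and the mutant fares no worse than its parent in every group. Failing that, 1 M sorbitol will be the first candidate tested. We will estimate fold protection, and judge the gene's role, only from assays in a diluent that passes.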